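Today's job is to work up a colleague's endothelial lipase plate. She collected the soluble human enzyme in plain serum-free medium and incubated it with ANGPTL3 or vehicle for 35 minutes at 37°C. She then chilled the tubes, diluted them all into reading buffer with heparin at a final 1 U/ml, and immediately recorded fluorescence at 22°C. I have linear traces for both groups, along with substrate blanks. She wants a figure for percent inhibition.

The heparin went in after the warm step was over. It would concern me had it been present at 37°C, where it can hasten the soluble enzyme's decay and block ANGPTL3, making a separately incubated heparin baseline necessary. Here both groups incubated without it and met the same dose only for a cool reading. It also cannot reverse inhibition that has already happened.

Her vehicle control is therefore the right reference. I'll subtract the blanks and report 100 × [1 − (ANGPTL3 slope / vehicle slope)], as usual.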